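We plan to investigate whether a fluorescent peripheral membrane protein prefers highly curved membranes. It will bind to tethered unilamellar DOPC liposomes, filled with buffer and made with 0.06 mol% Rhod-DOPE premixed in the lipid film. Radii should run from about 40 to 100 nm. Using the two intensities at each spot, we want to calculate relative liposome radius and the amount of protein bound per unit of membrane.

**1. In what kind of particle does reading Rhod-DOPE as area go wrong?**

It goes wrong in MC3 mRNA lipid nanoparticles formed at pH 3.0 with the dye premixed. Those particles have lipid-rich interiors, and their rhodamine signal tracks volume along with their cargo. They are sized by cube root, and area is obtained by putting 0.35 mol% Atto-488-DMPE-PEG in place of an equal amount of DMPE-PEG.

**2. Which feature decides the matter for our sample?**

Our liposomes have one bilayer surrounding buffer. All the lipid, including the dye, lies in that bilayer, so the number of fluorophores is proportional to membrane area. Doubling the radius gives about four times the rhodamine signal, and the standard surface interpretation is correct.

**3. Which calculations should we use?**

After background and optical corrections, calculate relative radius as √(I/I_ref), with I_ref the rhodamine intensity of a reference liposome. Divide protein intensity by rhodamine intensity for relative surface density. Plot that density against the square-root radius to assess curvature preference.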